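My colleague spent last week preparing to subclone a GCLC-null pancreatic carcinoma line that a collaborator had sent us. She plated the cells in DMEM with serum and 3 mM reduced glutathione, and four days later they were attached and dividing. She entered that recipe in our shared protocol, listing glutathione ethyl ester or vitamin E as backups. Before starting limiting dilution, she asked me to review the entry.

Four-day growth overstates how well GCLC-null cells will clone, because glutathione alone keeps them dividing briefly but yields scarcely any colonies. The entry should specify 100 µM β-mercaptoethanol alongside freshly prepared 3 mM reduced glutathione, during cloning and afterward. Both backups should go. Vitamin E does not address the predominantly apoptotic death, and the ester is not a dependable way to restore cellular glutathione. Because reports from elsewhere are inconsistent, she should plate 1,000–3,000 cells per 60 mm dish, with and without β-mercaptoethanol, and count colonies after 10 and 17 days.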